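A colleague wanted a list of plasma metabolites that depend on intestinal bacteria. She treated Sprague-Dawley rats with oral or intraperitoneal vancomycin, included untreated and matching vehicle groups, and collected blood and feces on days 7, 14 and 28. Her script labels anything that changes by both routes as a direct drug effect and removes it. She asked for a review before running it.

The filter risks discarding the very metabolites she wants. It assumes that injected vancomycin leaves the gut alone, yet repeated intraperitoneal doses can depress secondary bile acids, which bacteria make. Mainly renal elimination does not prevent some drug from reaching the intestine.

She should first contrast each arm with its vehicle, modeling log ratios to the untreated median with treatment and day as fixed effects and rat as a random effect. She should then cluster the t-values of responsive metabolites. If the injected profile sits with the oral one and several secondary bile acids fall at successive bleeds, the filter must go.

Hippuric acid will probably drop in both arms, and it needs kidney injury markers alongside it because the host conjugates and excretes it. An increase in taurine-conjugated primary bile acids points more selectively to gut exposure, although injected vancomycin can lower secondary bile acids without producing one.

The evidence for intestinal delivery is indirect. Assaying her fecal samples for vancomycin and bacterial composition would test it.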